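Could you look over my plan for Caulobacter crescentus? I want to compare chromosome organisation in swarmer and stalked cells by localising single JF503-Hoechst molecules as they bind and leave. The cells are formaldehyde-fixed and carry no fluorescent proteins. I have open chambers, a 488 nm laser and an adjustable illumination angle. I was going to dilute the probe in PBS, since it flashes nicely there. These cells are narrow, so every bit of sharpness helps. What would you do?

I would change the imaging buffer to Tris with cysteamine (MEA). PBS seems sufficient because binding produces the flashes, and thiols are known for driving dyes dark. Yet rhodamine–Hoechst probes give more photons per frame in the recipe below while binding for about as long. JF503-Hoechst benefits most, and its localisation error may fall by about a third. With error proportional to 1/√N for N photons, that is like doubling your signal.

1. Give the cells 45–60 minutes in 0.5% Triton X-100, then rinse them.
2. On the day, combine 100 mM Tris, 100 mM MEA and 10 mM NaCl. Bring the pH to 8.0 once the MEA is in. You can leave out oxygen scavengers.
3. Begin with 400 pM probe and work towards 800 pM, stopping while spots remain distinct. Your growth and fixation conditions will affect the optimum.
4. Use highly inclined illumination at 1–5 kW/cm² for 10,000–15,000 frames. Expose for 20–30 ms to catch events lasting roughly 20–50 ms.
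5. Record one field in both PBS and the new buffer without changing the probe concentration or microscope settings. Wash at least three times at the exchange.
6. From the unmerged localisations, calculate photons per frame and nearest-neighbour (NeNA) precision. You are looking for more photons and a smaller error.
7. Compare how long events last, because shorter ones could mean induced blinking. Also confirm that localisations accumulate at a steady rate.
8. If those checks pass, image both cell types in the new buffer and merge consecutive localisations for your final pictures.

Do run the comparison, because the gain is established only in fixed E. coli. It is also unclear which ingredient is responsible, so start with the complete recipe. If you need to know what the thiol contributes, add a matched control lacking only MEA.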